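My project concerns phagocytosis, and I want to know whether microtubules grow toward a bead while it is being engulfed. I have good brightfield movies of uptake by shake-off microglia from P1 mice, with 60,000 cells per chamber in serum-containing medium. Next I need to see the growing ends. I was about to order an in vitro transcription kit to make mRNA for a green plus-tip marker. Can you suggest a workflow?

Hold off on the kit. People choose mRNA because microglia supposedly resist AAV or need an evolved capsid and most of a week, but ordinary AAV-DJ readily transduces newborn mouse microglia in serum.

1. Buy the marker as a single-stranded AAV-DJ vector under the CBh promoter.
2. Use collagen IV-coated glass chambers and DMEM supplemented with 10% FBS and 10 ng/mL CSF-1.
3. The day after plating, apply 5 × 10^4 genomes per cell. Your 60,000 cells need 3 × 10^9 genomes, which is 3 µL at 10^12 genomes/mL.
4. Add beads and record 48 hours later. The weak, consistent labeling helps individual tips stand out.

Inflammatory markers should stay at baseline, but compare Il1b, Ptgs2 and Nos2 against untreated and LPS-treated chambers. Check that bead uptake is unchanged too.

Results vary between laboratories, so first score fluorescent cells and comets at this dose and at threefold lower and higher doses. Keep the lowest that tracks well, and return to mRNA if none does.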